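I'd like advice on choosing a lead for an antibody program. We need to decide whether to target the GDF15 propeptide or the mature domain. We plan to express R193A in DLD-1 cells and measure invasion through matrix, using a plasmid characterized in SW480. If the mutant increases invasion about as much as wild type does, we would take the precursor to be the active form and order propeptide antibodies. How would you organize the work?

Your purchase depends on what DLD-1 releases, so establish that first. Similar invasion with both constructs could reflect an active precursor, or mature protein present in both cultures. R193A does move secreted GDF15 toward precursor in SW480, HCT116 and LoVo, but a mature-sized band remains in Caco-2. That does not predict DLD-1, so assume mature protein may be there until you have looked.

Transfect DLD-1 with wild type and mutant in parallel, each tagged at the C terminus. Load the conditioned media on the same reducing gel and blot for the tag, which leaves out the cells' own GDF15. Don't substitute cell pellets, because in those four lines even wild-type lysate is almost all precursor.

A mature-sized band from both constructs means the mutant is still being cut. In that event, a cheap first thing to try is reading through the whole precursor, including the mature domain, for arginine pairs with two residues between them. Any hits are only candidate cleavage sites.

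Let the invasion result guide your antibody order only if the mutant's mature band is negligible beside a processed wild type.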